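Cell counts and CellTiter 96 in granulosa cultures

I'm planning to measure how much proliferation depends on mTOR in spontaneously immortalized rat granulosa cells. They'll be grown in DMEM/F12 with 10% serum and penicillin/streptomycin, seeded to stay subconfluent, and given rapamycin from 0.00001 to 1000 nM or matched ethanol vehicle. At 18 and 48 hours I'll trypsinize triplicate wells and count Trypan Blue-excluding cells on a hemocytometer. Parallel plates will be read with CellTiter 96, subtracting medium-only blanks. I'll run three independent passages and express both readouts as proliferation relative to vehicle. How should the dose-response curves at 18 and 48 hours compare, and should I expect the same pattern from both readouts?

Rapamycin inhibits mTORC1 and slows passage through G1, so both readouts should fall with dose, probably over roughly 0.1 to 10 nM, then plateau above zero. The effect should be modest at 18 hours and larger at 48, as the growth difference compounds. For illustration, lengthening the doubling time from 20 to 30 hours gives about 80% of vehicle at 18 hours and 57% at 48.

Cell death could also lower both signals, but it would have to remove a substantial share of the cells. That is unlikely in 10% serum, where rapamycin up to 1 µM is ordinarily cytostatic. Nonspecific toxicity generally needs roughly tenfold higher concentrations or more, your ethanol is matched, and appreciable killing would usually show as floating or blue cells during counting.

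You can therefore read the decline as slower proliferation. CellTiter may fall slightly further because treated cells are smaller and less metabolically active, but expect the same pattern from both methods: partial, saturating inhibition that is clearer at 48 hours.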